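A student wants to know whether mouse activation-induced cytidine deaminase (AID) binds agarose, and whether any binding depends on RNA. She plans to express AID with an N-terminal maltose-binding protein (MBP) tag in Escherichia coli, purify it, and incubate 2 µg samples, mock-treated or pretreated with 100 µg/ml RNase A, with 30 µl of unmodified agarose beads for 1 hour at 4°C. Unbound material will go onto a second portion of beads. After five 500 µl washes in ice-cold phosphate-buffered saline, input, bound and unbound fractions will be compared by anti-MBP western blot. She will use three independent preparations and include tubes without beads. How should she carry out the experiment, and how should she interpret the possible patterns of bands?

The fusion protein arrives from E. coli with its basic AID portion probably carrying bacterial RNA. During RNase treatment it loses much of that coat, which may expose a binding surface but may also encourage aggregation. Aggregates could then settle with the beads and imitate binding. The tubes without beads test for substantial precipitation or sticking to plastic, and a clearing spin after digestion removes most of the problem.

On meeting the beads, the MBP portion encounters a polysaccharide, raising the possibility that the tag binds. Its pocket, however, recognises α-1,4-linked glucose, whereas agarose consists of galactose and anhydrogalactose. Surviving five washes would require appreciable affinity, and MBP normally needs amylose attached to agarose to be retained. Tag binding is therefore unlikely, and MBP alone provides an easy confirmation. During washing, weakly bound fusion will dissociate, so the assay detects stable association.

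The experiment can proceed as planned. Mock and RNase samples should receive identical incubations, for example 30 minutes at room temperature, with digestion checked on a nucleic acid gel. Both should be cleared, sampled for input, and rotated with equilibrated beads. Washed beads should be moved to fresh tubes and eluted in SDS buffer, with bead-free tubes handled alike, equivalent fractions loaded, and the full-length band near 66 kDa scored.

A bead-dependent band unaffected by RNase indicates binding that does not need accessible RNA, although protected fragments may remain. Loss after RNase, with protein recovered in the unbound fraction, indicates RNA-dependent binding, while a gain suggests that RNA masks the binding surface. Strong binding to the first beads but little to the second, despite remaining unbound protein, indicates binding and non-binding populations. Similar fractional binding in both rounds suggests partial binding or limited capacity. Comparable signal without beads indicates precipitation or tube adsorption. Entirely unbound protein means that this bacterial fusion does not bind stably, though mammalian AID might differ.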